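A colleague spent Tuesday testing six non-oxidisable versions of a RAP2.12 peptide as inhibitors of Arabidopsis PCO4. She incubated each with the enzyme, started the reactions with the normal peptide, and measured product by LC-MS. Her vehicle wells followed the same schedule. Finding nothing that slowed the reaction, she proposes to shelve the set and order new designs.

The set should be retested first. Waiting with an unreactive mimic can make PCO4 several times faster, which can conceal inhibition or even present it as activation. Her vehicle wells match the timing but never meet a mimic, so they cannot correct this. She should premix each candidate with substrate and add both to the enzyme at once, keeping preincubation as a separate condition. She should then divide each rate by its own arrangement's vehicle rate, and call inhibitors where simultaneous addition gives a ratio below one by more than control scatter.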